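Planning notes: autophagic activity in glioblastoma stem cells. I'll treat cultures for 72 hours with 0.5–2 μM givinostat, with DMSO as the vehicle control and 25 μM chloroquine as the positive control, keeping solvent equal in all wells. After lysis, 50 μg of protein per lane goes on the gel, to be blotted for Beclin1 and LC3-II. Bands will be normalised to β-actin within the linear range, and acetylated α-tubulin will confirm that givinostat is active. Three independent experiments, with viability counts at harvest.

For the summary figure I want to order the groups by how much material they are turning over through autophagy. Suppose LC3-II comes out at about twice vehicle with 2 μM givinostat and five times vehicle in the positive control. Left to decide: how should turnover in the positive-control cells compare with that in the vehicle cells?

The LC3-II band measures a pool that is filled by autophagosome formation and emptied by lysosomal degradation, so each reagent must be considered for its effect on both. DMSO is matched, and lysis and actin normalisation are unlikely to manufacture a fivefold difference. Chloroquine, however, accumulates in lysosomes, raises their pH and impairs their fusion with autophagosomes. At 25 μM for 72 hours, this is its dominant effect. LC3-II rises because it is not being destroyed, and any compensatory increase in autophagosome formation still meets blocked disposal. Chloroquine is thus a positive control only for LC3-II accumulation.

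Givinostat has a related ambiguity. It can induce autophagy, but its inhibition of HDAC6 may also affect autophagosome clearance. Either could double LC3-II, and neither Beclin1 nor acetylated tubulin distinguishes them.

Turnover in the chloroquine cells should therefore be lower than in vehicle, probably the lowest of the groups, despite the strongest band. Givinostat cannot yet be placed. To rank it, treat vehicle and givinostat cultures with and without saturating bafilomycin A1 for the final two to four hours, and compare the resulting increases in LC3-II, with p62 as support. Until then, the figure should be labelled as LC3-II abundance.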